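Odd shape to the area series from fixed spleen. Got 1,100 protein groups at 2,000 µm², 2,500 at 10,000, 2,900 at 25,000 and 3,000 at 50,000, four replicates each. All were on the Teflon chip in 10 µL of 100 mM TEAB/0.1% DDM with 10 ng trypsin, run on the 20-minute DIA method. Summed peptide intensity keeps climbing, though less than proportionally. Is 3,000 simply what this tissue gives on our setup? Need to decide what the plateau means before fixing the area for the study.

My best bet is that 3,000 is the ceiling of your 20-minute method with spleen, rather than of the tissue. Rising intensity shows that more peptide is arriving, but the shortfall means preparation could also be limiting.

- Coelution and limited dynamic range are likeliest, especially with abundant haemoglobin and histones. A longer gradient or narrower DIA windows should help.
- Extraction or digestion may fall off with area. Check whether missed cleavages rise in your existing data, and if so try 30 to 50 ng trypsin/Lys-C. If they are flat but recovery is poor, extend the heating.
- Ionisation or the column may be saturating, particularly if peaks broaden. Injecting less fixes that.

The quickest test is to pool 50,000 µm² digests and run one sample's worth and a fifth of that on the current method, then the full amount on a 60-minute gradient. A clear gain at 60 minutes supports a method limit. If the fifth gives less intensity than your 10,000 µm² samples, preparation is scaling poorly. If it matches, the intensity shortfall arises in the LC-MS.

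Separately, DDM and 100 mM buffer can both cost identifications in droplets hanging from Teflon. This may not hold in every lab, so check plain 25 mM TEAB against your mix on five matched regions each before the study.

If you keep the 20-minute method, fix the area at 25,000 µm², provided replicate CVs are comparable. It gives 97% of the identifications from half the tissue.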